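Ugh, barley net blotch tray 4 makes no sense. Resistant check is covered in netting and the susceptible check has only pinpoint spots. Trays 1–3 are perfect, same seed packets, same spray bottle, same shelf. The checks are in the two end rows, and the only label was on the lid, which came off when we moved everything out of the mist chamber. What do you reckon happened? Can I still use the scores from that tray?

Almost certainly the lid went back on the other way round, or the tray was turned while it was off, so you're reading the rows backwards. That would swap the two end checks exactly, and trays 1–3 clear the seed packets and inoculum. The other possibility is that just the two checks were swapped at sowing, which matters because the middle rows would then be in their original order.

To tell which, look for something independent of the disease scores, such as an empty cell, uneven emergence you noted, a distinctive line or an earlier photo. If any entries also appear in trays 1–3 or have well-known reactions, see whether they fit forwards or reversed. Failing that, a marker that distinguishes two entries in mirrored positions would settle it.

You can use the scores if that evidence fixes the orientation, since the infection clearly worked. Photograph the tray and score by physical position now, then assign names and note the correction. Remember that turning a tray also reverses the positions within each row. If the checks are your only evidence, treat the scores as provisional and resow those entries, which costs about three to four weeks.

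Next time, label the tray itself, put a coloured stake in row 1, and place the checks asymmetrically so a reversal can't be confused with a swap.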